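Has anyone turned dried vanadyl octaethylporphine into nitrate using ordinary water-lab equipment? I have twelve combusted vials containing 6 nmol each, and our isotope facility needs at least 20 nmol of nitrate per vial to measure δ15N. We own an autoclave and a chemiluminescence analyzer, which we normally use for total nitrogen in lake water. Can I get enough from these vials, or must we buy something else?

Get the base right by making your 0.05 M recrystallized potassium persulfate in 0.5 M NaOH. Add 1 mL per vial, cap tightly, and autoclave for 55 minutes at 120°C. Expect close to the full 24 nmol without an ultraviolet lamp. Your lake-water recipe may be much less alkaline, and that, more than insolubility, is the suspected reason this pigment sometimes digests poorly. The evidence covers only pure standards, so confirm your blank-corrected recovery, and irradiate any natural extracts until treated and untreated splits agree in yield and δ15N.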